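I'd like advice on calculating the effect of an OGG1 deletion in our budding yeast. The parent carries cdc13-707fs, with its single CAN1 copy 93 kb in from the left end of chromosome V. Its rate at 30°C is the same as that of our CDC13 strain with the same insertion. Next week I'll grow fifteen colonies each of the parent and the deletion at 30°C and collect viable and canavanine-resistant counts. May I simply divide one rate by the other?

Resistant counts arise when a cell loses CAN1 function during colony growth and passes the change to its descendants. An early mutation leaves many resistant cells and a late one leaves few, which is why you need several colonies and a conversion from frequency to rate.

In cdc13-707fs, a reporter within roughly 70 kb of that telomere receives additional mutations from single-strand exposure, however vigorous the strain appears. Yours is at 93 kb and has the wild-type rate at your growth temperature. The parent therefore gives you an ordinary baseline, and you can divide as you propose.

For each colony, use the YPD count and its dilution to find the total number of cells, N. Use the canavanine count to find the resistant fraction, f. Iterate μ = f/ln(Nμ) until the value settles. Summarize the fifteen values for each strain by their median and its 95% confidence interval, so that an occasional jackpot does not dominate. Then divide the deletion's median by the parent's, and present that as the fold change caused by deleting OGG1 in your strain.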